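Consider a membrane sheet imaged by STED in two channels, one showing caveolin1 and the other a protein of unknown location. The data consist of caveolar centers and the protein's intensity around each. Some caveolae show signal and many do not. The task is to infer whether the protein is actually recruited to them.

Most people would first compare the overlap with that of randomized positions. To see why this fails, consider how a caveola acquires signal within 75 nm of its center. The protein may be bound there, present by accident, or blurred in from an adjoining clathrin coat.

Let f be the fraction of caveolae beside clathrin, and let N and F be the positive fractions near and far from it. Then:

Overall occupancy = fN + (1 − f)F.

A subset-specific partner can raise both N and F, whereas a clathrin protein raises mainly N. Both can total about 20%. Randomization erases the adjacency, and a uniform membrane label is not concentrated at coats, so both proteins can outscore these controls.

The informative term is therefore F, which requires clathrin as a third color in the same specimen. Score caveolae singly, and calculate F among those beyond about 100–150 nm from any clathrin edge. Association is supported when F exceeds chance and the value for dynamin2, a clathrin-associated reference. This split rests on reasoning alone, so check that the verdict survives other distances.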